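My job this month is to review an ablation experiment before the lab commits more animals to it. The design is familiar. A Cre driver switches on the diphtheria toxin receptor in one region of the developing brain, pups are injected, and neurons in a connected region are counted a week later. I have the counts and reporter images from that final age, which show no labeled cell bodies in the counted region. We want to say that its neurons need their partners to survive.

I cannot yet rule out that we killed those neurons directly. A permanent DNA change does not guarantee lasting fluorescence, and a trace of receptor can be enough. I will request reporter sections from the age of injection and treat any label in the counted region, however weak, as a possible direct hit. I also want death staining for each day of that week. A burst around day five or six could leave nothing to see on day seven, though timing may differ between lines. Our claim waits on those two checks.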